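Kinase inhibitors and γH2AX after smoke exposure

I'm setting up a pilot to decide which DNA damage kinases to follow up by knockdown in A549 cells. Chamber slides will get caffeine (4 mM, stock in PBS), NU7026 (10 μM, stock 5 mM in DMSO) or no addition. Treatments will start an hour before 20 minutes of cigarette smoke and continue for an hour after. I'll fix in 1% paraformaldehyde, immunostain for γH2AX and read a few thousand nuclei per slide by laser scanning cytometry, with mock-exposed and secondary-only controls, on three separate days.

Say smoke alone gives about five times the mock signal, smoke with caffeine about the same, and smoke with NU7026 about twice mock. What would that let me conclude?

Going from five times mock to twice mock removes about three quarters of the induced signal, so I'm asking whether anything besides DNA-PK inhibition could do that much.

This inhibitor approach grew largely out of radiation work, and it assumes that the treatment changes signalling while leaving the initial damage alone. Smoke delivers reactive chemicals, which a solvent might intercept. The NU7026 slides alone receive 0.2% DMSO, about 28 mM, and DMSO scavenges hydroxyl radicals. But radicals formed in the bath are too short-lived to reach the nucleus anyway. The damage comes from longer-lived species, such as peroxide, quinones and aldehydes, and from radicals generated right beside DNA. There, 28 mM competes poorly with the cell's own constituents, and strong protection generally takes hundreds of millimolar or more. I could believe a modest solvent effect, but a 75% reduction is unlikely.

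Then I wonder how much caffeine's failure to lower the signal tells me. At 4 mM it can inhibit ATM and ATR while largely sparing DNA-PK, so the pattern fits a DNA-PK contribution. However, caffeine is an unreliable blocker of their substrate phosphorylation in intact cells, and these kinases can substitute for one another on H2AX. That limits what I can exclude, but it doesn't undermine the positive result with NU7026, which is reasonably selective over ATM and ATR at 10 μM.

I'd conclude that DNA-PK is probably a major contributor to smoke-induced γH2AX at this time point, and I'd knock down DNA-PKcs (PRKDC) first. I'd keep ATM and ATR as secondary candidates, since the pilot doesn't rule them out and some signal remains. A smoke-plus-0.2% DMSO slide would cheaply measure any solvent contribution, but I wouldn't expect it to change that choice.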